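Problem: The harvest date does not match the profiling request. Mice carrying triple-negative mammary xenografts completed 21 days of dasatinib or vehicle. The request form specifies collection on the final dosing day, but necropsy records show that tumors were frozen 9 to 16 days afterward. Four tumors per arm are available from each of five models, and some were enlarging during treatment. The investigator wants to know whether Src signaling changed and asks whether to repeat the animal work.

Cause: Such gaps commonly occur when growth monitoring continues beyond treatment. They need not spoil the experiment. Repeated dasatinib dosing can leave target phosphorylation depressed for roughly one to three weeks, so rejecting tissue on the basis of half-life may waste informative samples.

Action: Process the existing tumors before repeating anything, including those that enlarged. Do not switch to RNA sequencing, which can miss the effect.

1. Apply isobaric labels, then phosphotyrosine antibody and metal affinity enrichment.
2. Scale channels by their immunoprecipitation supernatant medians to preserve any overall loss.
3. Obtain log2(treated intensity / mean vehicle intensity) within models. Test across them with Benjamini–Hochberg correction and confirm consistent direction.
4. Look for concerted reductions in Src family kinases, substrates such as annexin and delta-catenin, and the additional targets DDR1 and ephrin receptors.
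5. Exclude tumor size, protein abundance and immune content as explanations.

Limits: A reduction does not show that the tumor needs Src to grow. The recovery time course has not been mapped, so judge magnitude and duration from your own ratios and harvest dates.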